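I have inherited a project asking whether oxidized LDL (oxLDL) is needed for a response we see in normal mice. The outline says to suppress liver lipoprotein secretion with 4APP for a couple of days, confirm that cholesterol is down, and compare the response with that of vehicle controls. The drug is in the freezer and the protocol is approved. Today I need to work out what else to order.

What has to change for this comparison to mean anything? The mice must see less oxLDL, and cholesterol only tracks its carrier. Relative exposure is roughly relative LDL multiplied by relative oxidation per unit. After 4APP, I could have half the particles, each about twice as oxidized, and I would have removed nothing that matters. Support for that offset is narrow, so I will look for it in a pilot.

I need EDTA tubes, antioxidant, the E06 antibody for oxidized phospholipids, anti-apoB, and both native and oxidized LDL standards. I will blot identical plasma volumes and proceed only if E06 per mL drops by more than assay error and control scatter can explain. Dividing by apoB answers a different question, so that ratio stays separate. Hydroperoxides in gel-filtered LDL, at equal protein, will let me check the multiplication.

If the total will not move, I must slow oxidation too, so I should ask about Nox2 knockouts, with their own vehicle controls. Any effect I then lose should return with oxLDL but not with apoB-matched, freshly checked native LDL.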